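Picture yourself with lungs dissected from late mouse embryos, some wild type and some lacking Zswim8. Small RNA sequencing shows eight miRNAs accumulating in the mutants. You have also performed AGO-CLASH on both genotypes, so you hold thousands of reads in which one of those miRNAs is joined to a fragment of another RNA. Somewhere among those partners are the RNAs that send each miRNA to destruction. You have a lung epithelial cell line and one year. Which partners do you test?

A quick list of the most frequent partners would mostly give you ordinary targets, and it could leave out the real trigger. A site yields many chimeras when it is well expressed, well bound and easily ligated. What usually provokes degradation is extensive pairing of the miRNA's 3′ end, which reshapes AGO. So let even a few reads count as evidence of contact, and examine the duplex.

First add about ten nucleotides upstream of each peak, because that is where the 3′ end pairs, and predict the structure. Now be strict. You want a perfect seed match, whether 6mer, 7mer-A1, 7mer-m8 or 8mer. You want it in either UTR or in a noncoding RNA, and nuclear ones count. Allow no more than seven mismatches in a row after the seed. Demand at least six pairs in a row within the miRNA's final thirteen nucleotides. Demand positive vertebrate phyloP twice, once for the seed match and once for the 3′-pairing segment.

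Here is the step to remember. Give RNAhybrid the target and only the miRNA's 3′ region, and put the most negative free energy first.

Not every laboratory finds the same thing, so see whether established triggers rise to the top of your list, remembering that the rules were built around them. In cultured fly cells, incidentally, abundance remains a useful guide.

Carry about three candidates per miRNA forward, provided your line expresses them and degrades that miRNA through ZSWIM8. With CRISPR interference, two guides must raise the miRNA without raising the passenger strand. Next delete the genomic site, because silencing a whole transcript can act indirectly. If removing ZSWIM8 still raises the miRNA, suspect a second trigger and combine deletions.

Most candidates will fail. Should all fail, think about redundancy, weak knockdown and differences between your line and the lung. Only then loosen the conservation and pairing rules.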